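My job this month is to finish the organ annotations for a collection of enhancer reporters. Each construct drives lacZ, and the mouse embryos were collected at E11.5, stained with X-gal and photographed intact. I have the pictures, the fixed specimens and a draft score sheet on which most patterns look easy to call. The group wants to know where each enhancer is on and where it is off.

The entries I should distrust are the liver negatives. Blue there can be overlooked or credited to the heart, probably because the liver is blood-coloured and tucked just under it. Checking only the awkward specimens would leave the convincing mistakes untouched, so I need sections from clear-looking embryos too.

If I cannot cover every construct, I will start with those that stain the heart or have open chromatin in fetal liver. My histology request must say "no xylene", since that solvent can remove the blue product. Graded ethanols followed by paraffin:alcohol mixtures will get the tissue into wax.

I want 5 µm sections spanning both organs, viewed without counterstain for signal and with haematoxylin and eosin for anatomy. A positive needs blue within liver cells, erythroblasts included, on at least two sections, with none in a nontransgenic control. Three independent embryos must agree for random integration, or two for targeted.

The general miss rate is unknown, so I cannot guess at the remainder. Uncut liver negatives become "not detected in whole mount".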